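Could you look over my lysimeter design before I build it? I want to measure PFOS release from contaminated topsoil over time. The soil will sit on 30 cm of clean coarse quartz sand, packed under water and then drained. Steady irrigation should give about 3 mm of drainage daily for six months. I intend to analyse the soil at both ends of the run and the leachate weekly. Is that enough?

You also need to account for the sand. A drained bed like yours retains PFOS, and the main breakthrough takes months to begin, then builds for more than a year. Six months of leachate could seriously understate what leaves your soil. Accumulation at air-water interfaces is the likely reason.

1. Set the possible delay against your drainage. For thick, coarse sand at about 20% saturation, modelling suggests a mean delay of roughly 60 mm of drainage per centimetre. That gives 1,800 mm for your bed, against about 540 mm in the whole run. The rise starts well before the mean, and this rough figure may overstate retention, but the mismatch is large enough to act on.

2. Measure the lag before building. Make two small outlet assemblies, one with the planned bed and one without. Drip the same PFOS solution through both, as dilute as your leachate, at 3 mm a day under unsaturated conditions. Plot concentration against cumulative drainage. The bed matters if the gap between the curves is a sizeable share of 540 mm.

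3. If it is, first try a thinner bed, or none, in small units with your own soil. This is not a proven fix. The sand is also a filter, so check whether PFOS-bearing fines reach the bottles and whether soil wetness changes.

4. If you keep the bed, give it its own retention term in your transport model and extend the run until you see the main breakthrough. With saturated packing and abrupt draining, expect a small early pulse. Keep sampling when it fades, because the main rise is still ahead.

5. At dismantling, extract the sand separately from the soil. Compare starting PFOS with the sum in final soil, sand and leachate. This captures the stored mass whatever is holding it.

Put the sand analyses in your budget now, and report release as leachate PFOS plus bed PFOS.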